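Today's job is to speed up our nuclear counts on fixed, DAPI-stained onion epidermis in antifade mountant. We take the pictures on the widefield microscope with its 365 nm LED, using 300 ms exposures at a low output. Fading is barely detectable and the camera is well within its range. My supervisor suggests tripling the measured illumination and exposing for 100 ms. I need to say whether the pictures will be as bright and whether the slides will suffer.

If this were two-photon imaging, I would need separate power exponents for signal and bleaching, since assuming cubic bleaching can badly overstate the cost for DAPI. But a 365 nm LED excites the dye one photon at a time. At modest widefield intensities, both signal and bleaching follow intensity multiplied by time, to a good approximation. Three times the light for a third as long gives the same exposure, so I expect equal brightness and about the same slight fading. I will switch to 100 ms and get on with the counts.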